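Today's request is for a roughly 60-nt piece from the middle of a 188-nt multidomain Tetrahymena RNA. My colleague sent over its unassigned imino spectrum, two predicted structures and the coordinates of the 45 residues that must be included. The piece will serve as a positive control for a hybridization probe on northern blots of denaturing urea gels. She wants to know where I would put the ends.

Most people would simply take the required stretch with a little sequence on either side, and that is my inclination too.

I would hesitate if the piece had to reproduce the parent's fold. Shortened RNAs can misfold at one length and recover at a smaller one, sometimes over a single terminal residue that no prediction singles out. That calls for a series of truncations judged against the imino spectrum, pursued beyond failures and refined residue by residue.

But this control will be denatured before it is run, and the probe needs only its complementary sequence. Native pairing has no bearing on the result, so neither the spectrum nor the predictions need to determine the ends.

I will take the 45 residues with about seven or eight on each side, confirm that the whole probe site is present, and add a T7 promoter to the template. After transcription I will purify the RNA, measure its concentration and check its size on a denaturing gel. She can then load a dilution series beside her samples.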